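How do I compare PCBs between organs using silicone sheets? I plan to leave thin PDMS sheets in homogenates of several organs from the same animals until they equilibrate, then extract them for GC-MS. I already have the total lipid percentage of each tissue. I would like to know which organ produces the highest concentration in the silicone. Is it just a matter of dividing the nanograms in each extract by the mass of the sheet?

You also need each sheet's weight gain. Silicone absorbs lipid, and PCBs dissolved in that lipid end up in your extract.

Weigh each clean, dry sheet on a microbalance to get m. After exposure, wipe it, rinse briefly with water, dry it and reweigh before extracting. Its fractional gain is f = (final mass − m)/m, and the polymer concentration is C = A / [m(1 + Kf)]. A is the blank-corrected amount, and K is the compound's lipid/PDMS partition coefficient, roughly 23 if you have nothing better.

Your lipid percentages cannot replace the weighing. Brain is fattier than kidney, yet you should expect its sheets to gain about half as much, around 0.3% against 0.6%. A shared factor also fails, because organs can differ twofold or more. Those gains inflate uncorrected values by roughly 7% and 15%, and a gain of 1.2% inflates them by nearly 30%. The kidney-to-brain ratio shifts only about 7%, which matters mostly in close comparisons.

These expectations rest on limited marine mammal evidence, so check your own gains with replicate sheets and procedural blanks.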